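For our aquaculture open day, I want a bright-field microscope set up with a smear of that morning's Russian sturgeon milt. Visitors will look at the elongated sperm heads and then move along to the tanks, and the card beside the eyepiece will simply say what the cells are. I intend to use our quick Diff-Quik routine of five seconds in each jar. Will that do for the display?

I should keep to five seconds in each jar, fixative included, just as I intended. That schedule shows the heads of this species well enough for viewing and does not visibly swell them.

The trouble with this stain comes when fresh Russian sturgeon sperm have to be measured. At standard timing or a minute per solution, the heads swell and give inflated sizes, while at five seconds the tails are barely visible. Anyone who needed the dimensions of both would want the complete Spermac procedure and a comparison with unstained cells.

My visitors are only going to look at heads. Nobody will trace a tail or write down a length, so faint tails cost me nothing, and a second kit would add work without improving what the display is for.

On the morning, I'll make a few thin smears, give each its three short dips, rinse them and let them dry. Then I'll pick a field where the heads lie well apart and put that Diff-Quik slide on show.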